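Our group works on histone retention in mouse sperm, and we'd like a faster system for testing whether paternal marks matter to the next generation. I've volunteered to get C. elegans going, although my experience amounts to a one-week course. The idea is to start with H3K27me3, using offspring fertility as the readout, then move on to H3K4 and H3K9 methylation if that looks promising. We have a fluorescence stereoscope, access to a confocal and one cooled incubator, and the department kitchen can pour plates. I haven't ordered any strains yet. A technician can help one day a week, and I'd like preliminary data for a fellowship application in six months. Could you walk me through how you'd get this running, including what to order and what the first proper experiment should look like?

I'd start by crossing males lacking H3K27me3 to feminized worms. Worm sperm retain nucleosomes genome-wide, and this mark reaches the embryo. Expect little sterility unless the offspring are sensitized, which appears to need mothers both heterozygous for mes-3 (defective in worm PRC2) and homozygous for temperature-sensitive fem-2. Why is unclear, so substituting fog-2 could lose the effect.

- In month one, order N2, OP50, fem-2(b245ts) and mes-3(bn35)/hT2-GFP from the Caenorhabditis Genetics Center, or ask Susan Strome's lab for the combined strain. Buy platinum wire and an H3K27me3 antibody, arrange NGM plates, set the incubator to 15 °C and borrow space at 24 °C. Have your technician seed plates and freeze stocks.
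- In months two and three, build mes-3/hT2-GFP; fem-2 and maintain it with males at 15 °C. Shift L4s to 24 °C and use their GFP-positive daughters as mothers, checking that they cannot self. Confirm by staining one-cell embryos that mutant fathers deliver unmarked chromosomes.
- In months four and five, cross these females to homozygous mutant males or their heterozygous brothers, using ten plates each, with one L4 female and four males. Mate and rear at 15 °C, where daughters can self, as warmer rearing may not work. Compare daughters that share a genotype but differ in paternal chromatin, scoring 100 per group blind for empty uteri, in three replicates. Most daughters of mutant fathers should be sterile, even heterozygotes, and few controls. If yours are fertile, check maternal genotype and temperatures first.

Always take mutant fathers from balanced mothers, since mes-3 causes maternal-effect sterility. Keep month six for repeats and writing, with embryo staining as your fallback figure, and state the sensitized background in your conclusions.

Leave H3K4 and H3K9 for the proposal, as their fertility defects can take many generations to emerge, and this background may not sensitize those tests.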